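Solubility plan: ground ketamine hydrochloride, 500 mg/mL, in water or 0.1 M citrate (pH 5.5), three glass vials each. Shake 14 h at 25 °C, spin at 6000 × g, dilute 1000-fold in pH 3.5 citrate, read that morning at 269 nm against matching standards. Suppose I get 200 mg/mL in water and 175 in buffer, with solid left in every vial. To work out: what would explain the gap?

Let's follow a ketamine molecule out of the crystal. It enters solution almost entirely protonated, spends up to 14 hours in mild acid at 25 °C, gets spun, and then waits a few hours at pH 3.5. Could it break down along the way? We would need about 12% more signal lost in the citrate samples. But it has no ester or amide to hydrolyse, and protonation protects its amine from oxidation. During shaking, spare solid would replace any loss, and after dilution both sets sit in essentially the same medium, far too dilute to precipitate. We can expect it to reach the cuvette intact.

So we look at its surroundings at saturation, about 0.73 M in water and 0.64 M in buffer. In buffer it also meets citrate and roughly 0.25 M sodium, assuming sodium citrate, which change its activity and hydration. If the pH was set with HCl, it meets extra chloride too, pushing it back into the crystal. A rough solubility product says we need 0.2 M added chloride to explain the whole gap. Titrating trisodium citrate would supply perhaps a third of that.

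Could it leave as a different solid? With a pKa near 7.5, about 1% is free base at pH 5.5, or roughly 1.5 mg/mL, which may approach the base's solubility. Precipitation of base or a citrate salt would leave chloride behind and suppress further dissolution. That is possible, but the concentrated drug will probably pull the pH down, making free base less likely.

We should read the gap as a real, modest reduction in solubility caused by the buffer, most likely through salt effects, including any added chloride. Degradation is not a credible explanation. To separate the contributions, we would check the buffer recipe, measure final pH and chloride, and compare the leftover solids by powder diffraction.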